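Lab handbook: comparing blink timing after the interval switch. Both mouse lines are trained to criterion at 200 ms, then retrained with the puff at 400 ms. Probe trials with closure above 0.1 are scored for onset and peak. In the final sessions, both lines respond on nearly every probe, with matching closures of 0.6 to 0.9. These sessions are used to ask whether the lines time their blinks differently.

1. Note response rates and sizes. Small random movements can fake a timing difference when they form more of one group's detections. Here both lines blink reliably and equally strongly, so that concern does not apply.

2. Keep every scored probe, because all lie far above the threshold.

3. Fit `latency ~ line + factor(session) + (1|mouse) + (1|mouse:session)` for onset and again for peak. The random effects account for repeated trials, and no amplitude term is needed.

4. Report the differences with confidence intervals and read them as timing effects, since learning strength is matched.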